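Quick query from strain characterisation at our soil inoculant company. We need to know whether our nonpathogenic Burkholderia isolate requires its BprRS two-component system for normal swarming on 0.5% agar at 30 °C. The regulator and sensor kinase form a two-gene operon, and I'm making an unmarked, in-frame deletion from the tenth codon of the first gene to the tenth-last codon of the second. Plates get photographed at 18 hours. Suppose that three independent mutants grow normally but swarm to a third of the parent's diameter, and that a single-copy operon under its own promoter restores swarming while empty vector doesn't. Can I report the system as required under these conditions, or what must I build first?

Deletion and complementation give a clear answer when the deletion removes the function you are naming, the mutant is otherwise healthy, and returning the genes reverses the defect. Your claim concerns the whole BprRS system, so removing both partners fits it. Separate mutants would tell you what each protein contributes, and phosphorylation-site changes would test how they signal, but you are claiming neither.

Consider first whether the deletion could have disturbed something else. An unmarked, in-frame junction leaves no cassette to interfere with neighbouring genes, and the tiny remaining peptide is unlikely to do anything. More decisively, damage to a neighbour would not be repaired by supplying the operon alone. A chance mutation elsewhere is similarly implausible, because three independent mutants agree and restoring the genes restores swarming.

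Next, ask whether the rescue could mislead you. Extra copies of a regulator can force a behaviour that it does not normally control, but you are using one copy under its own promoter. The empty vector's failure to rescue shows that the vector itself is not responsible.

Finally, think about the plates. Swarming is sensitive to moisture and agar, yet plate variation would hardly track genotype through the mutants, the complemented strain and the vector control. Normal growth argues against the smaller diameter simply reflecting sick cells. A photograph at 18 hours cannot separate a late start from slower spreading, but either is a departure from normal swarming. The mutants still spread somewhat, which is consistent with your wording, since being required for normal swarming does not mean being required for all movement.

Yes, with those results you can confidently report that BprRS is required for normal swarming in this isolate on 0.5% agar at 30 °C, with deletion reducing the 18-hour diameter to a third of the parent's. You do not need to build anything else.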